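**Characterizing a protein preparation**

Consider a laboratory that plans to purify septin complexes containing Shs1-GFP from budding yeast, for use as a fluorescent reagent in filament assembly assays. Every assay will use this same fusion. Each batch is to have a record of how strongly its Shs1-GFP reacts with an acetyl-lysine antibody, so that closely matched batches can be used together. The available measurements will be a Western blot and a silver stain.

The choice of purification follows from which molecule the result must describe. When the aim is to measure acetylation of native Shs1, a C-terminal tag is misleading, because GFP and even triple-HA make the blot signal much weaker. That question calls for untagged Shs1 isolated through Cdc11-GFP.

Here, the molecule going into the assays is Shs1-GFP. Any influence of the tag on its acetylation, or on which molecules are recovered, is a real property of the reagent. An untagged preparation would describe material that the laboratory will never use.

The ordinary direct approach is therefore correct. Purify the fusion by its GFP, and take an aliquot of each finished batch. Run the aliquots together on duplicate gels, with a mock purification from cells lacking the fusion to confirm the band. Probe one gel's blot for acetyl-lysine and silver-stain the other gel. Divide the blot signal at the Shs1-GFP position by the stained amount, entering any signal at background as undetected. Record the values as belonging to Shs1-GFP, and group the batches accordingly.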